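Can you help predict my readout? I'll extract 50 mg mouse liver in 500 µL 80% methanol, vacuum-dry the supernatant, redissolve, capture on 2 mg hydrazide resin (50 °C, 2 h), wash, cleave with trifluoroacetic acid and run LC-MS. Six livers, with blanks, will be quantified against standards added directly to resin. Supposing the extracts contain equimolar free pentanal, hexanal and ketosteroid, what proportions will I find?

You will not find 1:1:1. The ketosteroid will dominate, with hexanal much lower and pentanal probably lower still. Both aldehydes could be close to your blanks, although the exact ratio will depend on how you dry the samples.

The loss happens in the vacuum-drying step. Pentanal boils at about 103 °C and hexanal at about 130 °C, and both escape readily from water because they are fairly hydrophobic. Conditions that remove 400 µL of methanol and then 100 µL of water will also remove most of these trace aldehydes. Some may linger in the lipid residue or as adducts with amines, but that will be a small and variable fraction. A ketosteroid is effectively nonvolatile and stays in the tube.

Your calibration will not correct for this. Standards added directly to the resin account for differences in capture, cleavage and ionisation, but they never pass through the evaporator. The blanks reveal contamination and cannot reveal loss. The six livers might even agree reasonably well if dried together, while all sharing the same large bias.

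The simplest fix is to capture before any drying. Add the cleared methanolic supernatant directly to the resin in a tightly capped vial with little headspace, since hydrazones form in aqueous methanol, particularly with mild acid. Keep the extract cold and closed until then. If cleavage releases the free aldehydes, avoid evaporating that solution too. If it releases them with a nonvolatile tag attached, drying at that stage is fine.

Add labelled internal standards, ideally one for each analyte, at homogenisation so that they experience every step. Splitting one spiked extract between direct capture and drying first will show how large the loss is. With capture first and recovery corrected, you should measure close to equimolar amounts.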